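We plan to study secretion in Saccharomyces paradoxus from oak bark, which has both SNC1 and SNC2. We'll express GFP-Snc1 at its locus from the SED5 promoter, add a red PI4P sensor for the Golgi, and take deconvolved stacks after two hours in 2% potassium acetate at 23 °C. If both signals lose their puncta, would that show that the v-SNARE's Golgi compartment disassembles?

You would be inferring that a structure has gone because its labels have scattered. Labels can scatter for reasons of their own, so even two can agree and mislead.

In S. cerevisiae, this treatment releases PI4P sensors as the lipid falls, and weakly expressed GFP-Snc1 becomes diffuse. Yet the trans-Golgi network survives in remodeled form, brightly marked by GFP-Snc2. The split between the paralogs isn't understood, so I can only suspect it in your species, but you might report the disassembly of a surviving organelle.

Don't assume that the two report alike. Build a matching strain with one N-terminal GFP on Snc2, and give both strains the membrane-spanning marker Drs2-3xmCherry in place of the sensor. Count cells with foci before and after starvation. If Snc2 persists on Drs2 foci while Snc1 fades, the compartment is still there, and Snc2 is the reporter to use.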